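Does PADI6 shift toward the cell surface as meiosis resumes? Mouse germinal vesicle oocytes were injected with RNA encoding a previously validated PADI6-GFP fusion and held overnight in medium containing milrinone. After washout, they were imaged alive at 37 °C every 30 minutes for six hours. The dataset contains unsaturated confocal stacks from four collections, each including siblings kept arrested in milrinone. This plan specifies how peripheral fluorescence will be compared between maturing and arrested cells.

The recordings will be quantified in the standard way. An overnight wait can create a false PADI6 ring when oocytes have been fixed in paraformaldehyde for whole-mount immunostaining, which is why such cells should promptly receive a one-hour primary at room temperature. That effect is inconsistent across labs and should be checked against a delayed sample in any fixed-cell follow-up. Here the oocytes were alive during both the hold and the imaging. There was no interval after fixation, so the schedule needs no change.

For each frame, we will choose the equatorial plane, subtract background, and mask the nucleus or spindle region. We will calculate mean fluorescence in a fixed-width peripheral band divided by mean fluorescence in the inner cytoplasm. Degenerating cells will be excluded before ratios are examined.

A mixed model will include time, condition, and their interaction, with oocytes nested within collections. A greater rise in maturing cells than in arrested siblings will be read as movement of the fusion protein toward the cortex.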